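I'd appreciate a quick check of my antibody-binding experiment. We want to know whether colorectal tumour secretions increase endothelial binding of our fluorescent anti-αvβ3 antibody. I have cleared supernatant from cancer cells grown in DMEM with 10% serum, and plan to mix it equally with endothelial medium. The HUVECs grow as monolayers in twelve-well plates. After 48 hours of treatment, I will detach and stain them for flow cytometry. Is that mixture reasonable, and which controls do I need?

Yes, go ahead with equal parts. That ratio causes trouble when endothelial cells and fibroblasts must build vessels in fibrin that remain open for about a week. There, half or more distorts the network, so one starts at a third, withdraws VEGF and FGF after a day while piloting their retention, and lets perfusion decide. Your cells are monolayers destined for a cytometer, so there are no lumens to keep open.

Prepare the control by incubating DMEM with 10% serum without cells and mixing it 1:1 with endothelial medium. This separates tumour secretions from the effects of serum and base medium. Match final supplement concentrations between groups, and include ordinary endothelial medium as a baseline.

Treat wells at similar confluence and lift them gently, since harsh digestion can damage surface proteins. Stain equal cell numbers on ice with a titrated amount of antibody, including a viability dye and unstained and isotype controls. Compare the background-corrected median fluorescence of live single cells against the matched control, and repeat with independent supernatant batches.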